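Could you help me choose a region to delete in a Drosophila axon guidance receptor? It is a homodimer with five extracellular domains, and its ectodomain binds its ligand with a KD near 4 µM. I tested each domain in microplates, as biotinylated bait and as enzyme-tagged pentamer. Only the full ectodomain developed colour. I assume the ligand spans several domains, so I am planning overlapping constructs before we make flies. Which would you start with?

Start with the five you already have, and run them all by surface plasmon resonance (SPR). A domain cut from a homodimer can be blank in both plate orientations and still bind on a chip about as tightly as the whole ectodomain.

Capture 150 response units of tag-only reference on streptavidin. Load each domain and the full ectodomain to 150 × construct mass / reference mass. Inject freshly gel-filtered monomeric ligand from 0.4 to 40 µM at 20 µl/min, and fit the reference-subtracted plateaus against concentration C using R = Rmax × C / (KD + C). Compare dissociation rates at 100 µl/min. Check that duplicates overlay after regeneration, and repeat with new preparations.

A domain showing specific, saturable binding near the intact KD holds the main site and is your deletion candidate, although dimerisation may still matter. The evidence for such recoveries is thin, so success is not assured. If all five remain blank, even at higher density with a matched reference, check folding and oligomeric state. Then make your overlapping pairs and forced dimers.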